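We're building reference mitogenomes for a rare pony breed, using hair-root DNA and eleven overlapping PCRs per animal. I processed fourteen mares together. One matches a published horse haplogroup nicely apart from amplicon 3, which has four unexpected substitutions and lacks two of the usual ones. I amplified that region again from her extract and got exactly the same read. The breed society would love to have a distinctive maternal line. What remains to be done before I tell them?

Your repeat ties amplicon 3 to this mare, but the other ten remain untested. Horse mtDNA doesn't recombine, so a disagreement confined to one PCR suggests a tube swap, and amplicon 3 may be the only part that is hers.

Compare it with the other thirteen mares and with published lineages. Also see whether the remaining ten amplicons match another mare suspiciously well.

Then go back to her original extract and amplify at least one of those ten, choosing sites that separate the competing lineages. Cover all ten if DNA is plentiful. Leftover products won't do, since they retain any mistake. Make sure your repeat spanned all of amplicon 3 and both overlaps.

Classify each fresh read by itself. Should the majority change, resequence her whole genome. Should both sides hold and fit one lineage, accept her private variants. Should two lineages persist, investigate contamination or nuclear copies. Finish by checking markers, overlaps and any donor for a reverse exchange.

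Rare breeds are thinly sampled, so do the bench test even if no second lineage turns up.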